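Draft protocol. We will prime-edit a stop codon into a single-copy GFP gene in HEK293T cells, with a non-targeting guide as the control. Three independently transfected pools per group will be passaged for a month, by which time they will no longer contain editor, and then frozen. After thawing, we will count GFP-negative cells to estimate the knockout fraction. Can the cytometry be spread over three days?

Comments. The control omits a visit to the gene as well as the edit, and a visit can have effects that get credited to something more specific. In fly clock cells, even unrelated proteins can shift daily activity, possibly through the burden of making them. In fresh transfections, a targeted nickase can likewise lower reporter protein without editing or reducing mRNA, which calls for a nickase-only control and sequencing.

That background depends on the editor being there, however, and your thawed cells will have none. Three days is fine.

1. Thaw one edited pool and its control for each day, allowing equal recovery times.
2. Keep the cytometer settings and gates constant.
3. Report each pool's GFP-negative fraction above its control, and average the three.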